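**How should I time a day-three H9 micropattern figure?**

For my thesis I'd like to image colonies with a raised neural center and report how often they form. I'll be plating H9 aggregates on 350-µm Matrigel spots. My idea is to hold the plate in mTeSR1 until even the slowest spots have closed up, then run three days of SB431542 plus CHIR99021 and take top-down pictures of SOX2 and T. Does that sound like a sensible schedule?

Waiting for the slowest spots to close means every island will be full at induction, and full islands rarely make a central protrusion. You would mostly get domes. Your pictures would probably look convincing all the same, since crowded colonies usually retain central SOX2 and an outer ring of T.

Here is the schedule to use.

1. Plate the aggregates at roughly 250,000 cells per well in a 12-well plate. Keep your 350-µm spots. Central protrusions form at diameters of 200–350 µm, whereas 500–700 µm gives wide doughnuts.
2. Give fresh mTeSR1 the morning after plating.
3. Start induction that same afternoon, before the spots close. This is the step that makes the difference. Spots that are half covered or more will do, though that figure is a working guide and not a proven cutoff or ideal.
4. For induction, replace the mTeSR1 with DMEM/F12 containing 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin and 0.1% 2-mercaptoethanol supplement, plus 10 µM SB431542 and 3 µM CHIR99021. Renew it every day during the three-day treatment.
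5. On day three, collect confocal stacks and view them from the side. Call a colony protruding when a local elevation stands on a flat base. Call it a dome when the bulge runs from one edge to the other.
6. Tally SOX2 and T patterning as a separate result, because it cannot tell you whether the density or shape was right.

Done this way, upwards of 90% of colonies should protrude, with bell and ring shapes pooled. If you see domes, look first at how covered the spots were when the drugs went in. For spots that had already closed, try a lighter seeding or an earlier induction next time.

For this run, induce the afternoon after plating, and put a side view next to each top-down image in your figure.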